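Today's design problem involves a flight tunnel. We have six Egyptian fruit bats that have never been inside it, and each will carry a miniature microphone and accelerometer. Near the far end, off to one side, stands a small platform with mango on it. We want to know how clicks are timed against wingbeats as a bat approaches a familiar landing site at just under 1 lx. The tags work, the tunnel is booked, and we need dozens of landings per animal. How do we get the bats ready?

Teach them where the platform is with the lights on, at about 28 lx, and dim the tunnel only after they have mastered it.

Your instinct is probably to train at the recording level, since these are nocturnal animals with sonar. But a bat that can reach a known platform in near darkness may fail to discover and learn it there. You could spend a hundred trials per animal and have nobody to record. This species is highly visual, and sight reaches farther than its sonar, so it probably maps a space by eye and later flies from memory.

Here is the sequence. Fix the platform in its final place and mark it, because a shift of a hand's length can spoil many dim landings. Put mango out of reach elsewhere, so that smell does not single out the goal. Let the bats explore the lit tunnel until they find the reward. Next, still in the light, release them from varied points, with three minutes of rest after landings, until each succeeds on 80% of trials on two consecutive days. Then lower the light, move nothing, and train each bat to that standard again, however long it needs. Only then do you collect data.

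Expect about four successes in five, with extra circling. A landing after several passes counts, though you should log direct landings separately. To see how much rests on memory, displace the platform on at most one mid-session trial a day and watch for flights toward the old spot.

The evidence for this schedule is thin, and the explanation is unproven, so follow each bat's daily scores. If one stalls after dimming, more lit practice or a gradual fade is sensible, though untested. Finally, remember that bats may still see at this level, and that lit training would defeat an experiment about learning without vision.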